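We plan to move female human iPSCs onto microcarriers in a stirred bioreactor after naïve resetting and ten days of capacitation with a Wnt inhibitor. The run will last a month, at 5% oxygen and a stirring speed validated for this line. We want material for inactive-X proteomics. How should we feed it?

Best answer: Shear damage comes to mind first, but your stirring speed is already validated. What remains is that your product depends on a recently acquired state surviving many divisions. Good growth doesn't show that it has survived, and prolonging the inducing treatment needn't keep it there.

You might naturally prolong Wnt inhibition with XAF (XAV939, Activin A and FGF2). On plates, though, XIST vanishes within about 50 days in XAF and persists in E8. The reason is unknown and the evidence slim. If microcarrier cultures behave similarly, XAF would leave you with fewer inactive chromosomes than your cell count suggests.

Make E8 your provisional feed, and bank cells at the end of capacitation. Before scaling up, split one batch between small spinners of each medium, which should show whether the advantage carries over. Sample at the start, three weeks and harvest. Because newly inactivated chromosomes can still express XACT, score erosion by the joint loss of XIST clouds and H3K27me3 domains.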